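A crystallographer would naturally assume that the phosphate held by the binding protein 14-3-3 belongs to the peptide deliberately fused to it. But I read that the connecting linker can sit in the groove instead, backwards, probably because the enzyme supplied to phosphorylate the peptide modifies the linker too. A blurry map hides the substitution.

What I take from this is that a reactive step acts on whatever is susceptible, regardless of why I included it. I can't identify its product from my intentions.

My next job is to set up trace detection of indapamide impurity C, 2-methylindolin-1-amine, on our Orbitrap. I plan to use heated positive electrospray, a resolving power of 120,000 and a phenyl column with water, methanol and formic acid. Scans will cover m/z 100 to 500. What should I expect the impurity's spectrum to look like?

I too am exposing a molecule with several reactive positions to a step meant to change just one, so a second product could grow at the expense of the first. My enzyme is the spray, meant to add a proton, and my linker is the oxidisable aminoindoline. Watching only the intended ion could give me a false negative.

The analogy can't supply the mass. It is a particular fact that on a Q-TOF this compound can give mainly [M+H−2H]⁺, 147.0917, with weak 149.1073. The oxidation might occur in the source or in solution, and I can only suspect the same balance here. I'll scan fresh standard with minimal fragmentation, then compare both ions for reproducible signal-to-noise ratio in spiked matrix. No resolving power separates the lighter ion from protonated 2-methylindol-1-amine, so I'll run that degradant as well and assign peaks by retention time.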